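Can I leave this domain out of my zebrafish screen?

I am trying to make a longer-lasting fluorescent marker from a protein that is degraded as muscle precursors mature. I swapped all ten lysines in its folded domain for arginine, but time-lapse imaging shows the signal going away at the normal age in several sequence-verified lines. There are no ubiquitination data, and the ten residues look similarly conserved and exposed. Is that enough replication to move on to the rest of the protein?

Keep the domain in your screen. Your lines establish that the ten-change protein disappears, but a one-change protein might last. The other nine replacements could offset the benefit, for example by making the fold less stable, and every line would share that defect.

With ten candidates and nothing to rank them by, make all ten single mutants in the wild-type background. Restoring lysines individually to your current construct would leave most of the possible damage in place.

Image each beside wild type before maturation, using identical settings, and include cells that ordinarily keep the protein. Do this for your existing mutant too. If it begins dim, its later absence says very little. If it begins normally, you still need the singles.

Then score the percentage of stage-matched cells that remain fluorescent, line by line. Choose a variant that persists consistently and localizes properly. If none does, try small combinations, including sites outside the domain.

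I cannot give you odds, since the evidence for this effect comes from a single plant protein. A persistent single mutant would demonstrate it in yours.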